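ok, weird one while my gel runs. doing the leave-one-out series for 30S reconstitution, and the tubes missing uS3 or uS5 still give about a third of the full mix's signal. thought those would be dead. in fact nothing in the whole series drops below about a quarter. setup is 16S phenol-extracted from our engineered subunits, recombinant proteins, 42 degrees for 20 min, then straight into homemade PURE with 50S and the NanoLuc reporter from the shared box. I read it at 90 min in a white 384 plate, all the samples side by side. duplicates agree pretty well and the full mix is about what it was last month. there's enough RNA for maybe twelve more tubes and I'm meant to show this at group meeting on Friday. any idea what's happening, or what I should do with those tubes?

My best bet is native 30S contaminating your 50S or PURE, setting a floor that would leave those dropouts nearly dead. Check the shared reporter's ribosome binding site too, since native 30S reads a standard one well. Even an orthogonal site can leak in some setups, so test yours with native ribosomes alone against a standard reporter.

Run these first, which costs four tubes of RNA:

- Omit 16S, in duplicate. Signal near a quarter confirms background, so use the matching orthogonal reporter, if applicable, or gradient-purify the 50S again.
- Omit all recombinant proteins, in duplicate. Signal above the no-16S control suggests protein carryover, so re-extract with proteinase K.
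- Run two full mixes, with buffer beside them to check light bleed, and space everything else apart.

Spend the other eight on full, minus uS3, minus uS5 and no-protein duplicates after the fix. Failing that, show Friday's data with the measured background marked.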